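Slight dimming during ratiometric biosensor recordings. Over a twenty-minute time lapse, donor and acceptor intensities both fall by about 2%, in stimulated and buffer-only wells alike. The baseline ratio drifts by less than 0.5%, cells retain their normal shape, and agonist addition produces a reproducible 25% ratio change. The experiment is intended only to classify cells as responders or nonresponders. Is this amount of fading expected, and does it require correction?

Yes, this much fading is expected, and it needs no correction for your purpose. A 2% loss over twenty minutes in both stimulated and buffer-only wells is consistent with mild photobleaching. Because the two channels fall together, the ratio cancels most of it, and your 25% response is at least fifty times the remaining drift.

Keep the current acquisition settings. Subtract background from each channel, calculate the ratio, and normalize each cell to its own average over the minute or two before agonist addition.

To classify cells, set a threshold from the buffer-only wells, such as their mean change plus three standard deviations, measured over the same time window. A fixed cutoff of around 5% is also reasonable if it comfortably exceeds that noise. Requiring the change to persist for three consecutive frames keeps addition artifacts from being counted. Exclude very dim or saturated cells beforehand, since their ratios are unreliable, and apply the same rules to every well.

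Correction would only become worthwhile if you later measured responses of a few percent or recorded for much longer. In that case, reduce the exposure or frame rate and subtract the average buffer-only drift.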